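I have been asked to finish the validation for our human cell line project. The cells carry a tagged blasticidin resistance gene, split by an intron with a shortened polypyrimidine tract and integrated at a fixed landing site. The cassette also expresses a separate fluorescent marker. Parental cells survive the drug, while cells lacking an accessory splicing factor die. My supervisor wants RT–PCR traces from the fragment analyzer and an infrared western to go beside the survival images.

What do the survival images actually promise me? They show only that the parental cells make enough enzyme to survive this dose. That could be far less than I can see on a membrane. If this intron barely splices to begin with, both lines will give a large unspliced peak and hardly any protein, and I will understate the defect. I may need different introns for different panels.

First, I will build four versions, with tracts ranging from fully efficient to the present one. I will check that the edits create no competing acceptor and integrate each at the same site in both backgrounds. I cannot reliably predict their strengths, so I have to measure them.

Second, I will test every line for survival, spliced RNA and protein. Extracts will come from cultures without drug, so that I am not comparing healthy cells with dying ones.

Third, I will reserve for the survival panel a weak version that lets only the parental cells live.

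Fourth, and most importantly, I will choose the molecular reporter by its measured parental output. I need a peak and band well clear of background that fall distinctly in the knockout. Both lines may well survive with that version. If the present intron already meets this standard, one construct will do.

Fifth, I will quantify spliced RNA with a junction-spanning qPCR primer, testing its specificity on plasmids with and without the intron. The fluorescent marker transcript will be my reference. Once I have confirmed near-doubling per cycle, abundance is 2^(Ct marker − Ct spliced). This matters especially if I am stuck with the weak intron.

Finally, every run will include the efficient version, and I will look for truncated protein if the tag is N-terminal. If those controls work while both test lanes lack full-length product, I need a stronger intron before drawing conclusions. The figure will show all four versions across the assays.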